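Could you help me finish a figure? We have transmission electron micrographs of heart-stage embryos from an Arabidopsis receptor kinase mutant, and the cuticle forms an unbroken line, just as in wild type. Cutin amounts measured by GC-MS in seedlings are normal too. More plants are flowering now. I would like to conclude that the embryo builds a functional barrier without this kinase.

Test permeability first, because a continuous cuticle with normal cutin can still leak.

Tag flowers on both genotypes today. Wait until the embryos fill their seeds but remain immature. At heart stage even wild type admits dye, and exclusion only begins around mid torpedo. Seedlings are no shortcut, as their leaks can arise after germination.

Free plenty of undamaged embryos, bathe them for one minute in 0.05% (w/v) toluidine blue with 0.4% (v/v) Tween 20, and give five water rinses. If both genotypes stay equally pale, your conclusion holds for this dye.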